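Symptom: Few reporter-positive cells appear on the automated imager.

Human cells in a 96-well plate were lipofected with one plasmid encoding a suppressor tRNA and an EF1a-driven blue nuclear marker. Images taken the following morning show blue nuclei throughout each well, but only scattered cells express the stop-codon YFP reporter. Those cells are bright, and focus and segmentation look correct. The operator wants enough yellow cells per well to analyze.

Most operators first optimize transfection, but delivery may be fine. A strong Pol II cassette can inhibit a Pol III tRNA gene on the same plasmid, making positive cells severalfold rarer while sparing their brightness and the marker. Inverting the cassette is unlikely to help. Move the marker to a second plasmid and co-transfect. Because evidence across cell lines is lacking, image this mixture beside the combined and tRNA-only plasmids at matched copy numbers, using promoterless filler. Judge the fix by the percentage of all live cells that turn yellow.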